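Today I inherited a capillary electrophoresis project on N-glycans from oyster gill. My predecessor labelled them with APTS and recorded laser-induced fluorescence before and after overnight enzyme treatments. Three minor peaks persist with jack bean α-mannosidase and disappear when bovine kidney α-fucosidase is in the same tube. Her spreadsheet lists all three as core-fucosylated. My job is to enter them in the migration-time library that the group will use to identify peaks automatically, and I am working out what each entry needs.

Each entry needs evidence of fucose, and so far I have only a disappearance. Fucosidase purified from bovine kidney may bring along as much as roughly 0.2% β-N-acetylglucosaminidase. Overnight, that could strip the GlcNAc that was keeping mannosidase off an arm, and a fucose-free glycan would collapse to Man1GlcNAc2. All of this happens in the tube, so using a capillary gives me no protection.

First I'll look up the side activities on each certificate and list their substrates as alternative identities.

Next comes the most informative digest, glucosaminidase by itself. I'll run it beside mannosidase alone, fucosidase alone and a no-enzyme control. Movement with glucosaminidase, together with full or partial survival in mannosidase, points to a GlcNAc cap. It doesn't exclude fucose on the same molecule.

I'll then track where each product migrates against APTS-labelled standards, since glucose unit values for 2-AB on HILIC don't transfer. I won't identify the lost sugar from the step size alone, or from the final product, which both routes share.

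The other essential is composition. I'll send some of the same glycan pool for LC-MS and use the digest responses to match compositions to my peaks. An increment of 146.06 Da supports fucose, while 203.08 Da fits an extra GlcNAc. Fucose confirmed this way stands, but the word "core" has to wait until I know fucose is there.

I have no direct proof that our vial is at fault. To find out, I'll give it a GlcNAc-terminated standard lacking fucose, copying her substrate amount, enzyme dose and incubation time. Any GlcNAc loss means switching to recombinant enzyme, or shortening the incubation while confirming that a fucosylated standard is still cleaved.

Meanwhile, I'll flag the three entries as mannosidase-resistant and possibly GlcNAc-capped, with fucose unconfirmed and side activity possible. They won't count towards fucosylation, and I'll quantify them from the enzyme-free run, since even surviving peaks may have shrunk.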